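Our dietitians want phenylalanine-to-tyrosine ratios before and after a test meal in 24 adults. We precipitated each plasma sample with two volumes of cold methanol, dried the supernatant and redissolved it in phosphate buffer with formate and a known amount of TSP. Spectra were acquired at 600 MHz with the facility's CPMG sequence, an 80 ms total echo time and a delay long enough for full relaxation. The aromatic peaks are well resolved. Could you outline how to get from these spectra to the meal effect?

Ordinary integration against TSP will serve here. CPMG underestimates metabolites when protein is in the tube, as with unextracted plasma, because binding suppresses part of their signal. In that case, fast exchange also broadens the peaks, and the excess width can be used to estimate the totals. Your methanol step removed the protein before acquisition, so there is no such loss to correct, and no albumin to bind your TSP.

1. Process all spectra with the same apodization, correct the phase and baseline, and set TSP to 0 ppm.
2. Integrate TSP, which represents nine protons, and the tyrosine doublet near 6.9 ppm, which represents two. Integrate the phenylalanine signals at roughly 7.3 to 7.45 ppm, which together represent five. Use consistent limits throughout.
3. Calculate each tube concentration as TSP concentration × (metabolite area ÷ TSP area) × (9 ÷ metabolite proton count).
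4. Convert to plasma concentration by multiplying by the reconstitution volume divided by the starting plasma volume. If you dried only part of the supernatant, divide by that fraction too.
5. Run a mixture of known concentrations through the same preparation and sequence as routine quality control. This checks handling and the small relaxation losses that even free molecules suffer during the echo train. A spiked plasma pool will check extraction recovery.
6. Divide phenylalanine by tyrosine in each sample. The TSP concentration and volume factors cancel in this ratio.
7. For each participant, subtract the log ratio before the meal from the log ratio afterwards. Calculate the mean difference and its 95% confidence interval, then exponentiate to obtain a fold change.

Give the dietitians both concentrations alongside the ratio, so that they can see which amino acid drives any change.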